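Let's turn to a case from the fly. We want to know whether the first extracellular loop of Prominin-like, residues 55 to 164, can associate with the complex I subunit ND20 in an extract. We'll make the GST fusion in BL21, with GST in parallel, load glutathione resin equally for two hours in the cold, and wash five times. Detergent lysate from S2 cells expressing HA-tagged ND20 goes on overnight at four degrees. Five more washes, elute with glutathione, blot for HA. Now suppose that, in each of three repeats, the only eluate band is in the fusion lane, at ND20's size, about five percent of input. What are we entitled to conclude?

The first consideration is whether ND20 simply sticks to resin or GST, or precipitates during the overnight incubation. Equally loaded GST beads meet the same lysate for the same time and yield nothing, and glutathione elution favours material held through the bait. Recovery of about five percent after five washes is a respectable signal, so general background is a poor explanation.

A second consideration is that a loop made in bacteria lacks glycans, may lack native disulfides, and is detached from its membrane anchors. Detergent also lets it meet proteins from compartments it might never encounter in a cell. These points matter for claims about intact Prominin-like in vivo, but the question concerns only whether this segment can associate with ND20 in an extract, which is what the experiment tests.

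The supported conclusion is that residues 55 to 164 of Prominin-like, presented as a GST fusion, are sufficient to associate with HA-tagged ND20 in S2 detergent lysate. The association could be direct or bridged by other lysate components, including other complex I subunits. Whether the loop is necessary in the full-length protein, and whether the two proteins meet in living cells, remain separate questions.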